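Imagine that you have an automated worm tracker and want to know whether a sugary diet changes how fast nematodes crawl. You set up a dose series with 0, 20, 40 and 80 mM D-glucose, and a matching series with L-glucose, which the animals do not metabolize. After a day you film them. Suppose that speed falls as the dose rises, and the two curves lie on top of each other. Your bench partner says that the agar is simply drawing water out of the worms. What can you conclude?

You can conclude that the slowing probably does not require the sugar to be metabolized. You cannot yet say anything about water. A mirror image of glucose is still a reactive sugar, and an animal may respond to it. Each step up your series raised both osmolarity and reactive sugar, so either explanation predicts overlapping curves, however many doses you add.

What separates them is a third curve, which belonged in the design from the first day. Run sorbitol at the same molarities, alongside both sugars. It supplies dissolved particles without being a reducing sugar.

At each dose, take three differences and put confidence intervals on them. Sorbitol minus untreated estimates osmosis. L-glucose minus sorbitol estimates what the sugars share beyond osmosis. D-glucose minus L-glucose estimates what belongs to the natural form alone. This reading assumes that the effects add and that sorbitol imposes a comparable osmotic load.

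If all three curves coincide, your partner is probably right. If both sugar curves fall clearly below sorbitol, you nearly threw away a real glucose effect, although its mechanism remains open.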